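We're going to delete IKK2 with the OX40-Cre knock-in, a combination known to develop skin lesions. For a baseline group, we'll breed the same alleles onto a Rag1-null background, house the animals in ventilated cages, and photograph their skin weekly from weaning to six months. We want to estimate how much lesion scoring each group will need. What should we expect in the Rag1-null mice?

You might worry about a few T cells leaking through, but a complete Rag1 knockout prevents their development.

What concerns me is that a clean baseline assumes the driver acts in only one lineage. Markers are often shared by cells that the original validation never included, and those cells' effects then get ascribed to the familiar population. In retinal cultures after loss of blood supply, some glial cells carry a standard neuronal marker, so staining overstates nerve regrowth. For you, removing T cells would leave any other recombined population in place, and you could mistake its disease for a failed control.

Expect lesions in both groups. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so your mice lose IKK2 in keratinocytes too. Lesions begin at about five to six weeks when T cells are present, and still develop, more slowly, without them. Plan to score and monitor every animal.

To isolate what IKK2 does in T cells, use your Rag-sufficient mutants as marrow donors for irradiated Cre-negative hosts, alongside Cre-positive donors with wild-type IKK2. Wait eight to twelve weeks and confirm chimerism. When genotyping those donors, expect epidermis to give a strong deleted band in ear biopsies. Check sorted B cells before rejecting any mouse as germline-deleted.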